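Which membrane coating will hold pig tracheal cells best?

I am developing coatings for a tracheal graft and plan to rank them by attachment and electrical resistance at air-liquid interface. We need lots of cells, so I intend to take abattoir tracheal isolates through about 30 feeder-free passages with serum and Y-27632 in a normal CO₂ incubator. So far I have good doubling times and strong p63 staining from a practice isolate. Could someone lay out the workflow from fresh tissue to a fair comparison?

A quick ranking could blame your coatings for detachment caused by how the cells were expanded. Pig cells from airways below the trachea, grown for about 30 passages at ambient oxygen, almost always round up and come off within about two weeks at air-liquid interface. Doubling time and p63 give no warning, and neither low oxygen nor Y-27632 during differentiation rescues them. Expansion at 2% O₂ can preserve their ability to form a barrier. The evidence is sparse, and transfer to trachea is plausible but untested, so build in a check.

1. Most importantly, place fresh isolates straight into 2% O₂, 5% CO₂ and balance nitrogen, humidified at 37 °C. Keep a sister culture from each donor at ambient oxygen.
2. Expand on collagen I in 3:1 DMEM:F12 with 10% serum, standard cFAD supplements and 10 µM Y-27632. Mixed cell shapes are expected until passages 10 to 13. Freeze vials regularly.
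3. At your working passage, seed pilot inserts on one familiar coating at 200,000 cells/cm². Give them two to four days to close, then provide differentiation medium from underneath only.
4. Differentiate at ambient oxygen with Y-27632 still present. Surface cells have different needs from expanding basal cells, and hypoxia can suppress ciliation. Run inhibitor-free inserts too, expecting more gaps.
5. Monitor for at least three weeks. Resistance in Ω·cm² equals (sample ohms − blank ohms) × membrane area in cm². Successful layers can remain above 1,000 Ω·cm². Detachment and a return to baseline by day 14 indicate failure, however good the initial coverage was.
6. Stain for cilia and for mucins, allowing for weaker differentiation than early passages give.
7. Compare coatings using cells that passed this pilot, with a matching coated blank for each. Keep donor, passage and oxygen history matched, especially if you add IL-8 as an irritation readout, because its baseline can be about threefold lower in cells grown at 2%.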